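Putting acidic residues into a secretory protein's export motif is meant to test what that motif does. I read that, in cell-free translation, it can also stop a sugar being attached next door, possibly because the transferring enzyme recognises the site poorly.

Similarly, phenylalanines placed in a bacterial kinase's tail are supposed to imitate unphosphorylated tyrosines. They can imitate phosphorylated ones instead, probably by disrupting a contact between subunits. In both cases the mutant's name describes only part of the damage.

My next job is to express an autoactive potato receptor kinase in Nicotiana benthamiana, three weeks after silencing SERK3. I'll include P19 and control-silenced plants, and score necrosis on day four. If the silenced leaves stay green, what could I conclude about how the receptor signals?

If a few residues can carry two functions, a whole protein certainly can, and I'd see only their combined loss. My equivalent of the missing sugar could be the receptor itself. Green leaves might have me declaring SERK3 essential for signalling when there was too little receptor to kill them.

Silencing BAK1/SERK3 depletes SOBIR1, whereas inactivating SOBIR1's kinase increases it. I can only suspect this for potato's receptor, so I'll measure it at 40 hours. I'll also try dominant-negative BAK1 D416N and C408Y in unsilenced plants. I'll argue for a signalling role if, at matched receptor levels, they give less necrosis and less phosphorylation per unit of receptor than wild-type BAK1.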